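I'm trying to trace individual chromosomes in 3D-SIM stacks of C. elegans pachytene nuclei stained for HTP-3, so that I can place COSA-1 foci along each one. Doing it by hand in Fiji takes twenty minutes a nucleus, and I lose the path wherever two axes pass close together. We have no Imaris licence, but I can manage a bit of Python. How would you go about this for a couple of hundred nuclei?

I'd use SNT, free through Fiji's Neuroanatomy update site, for semi-automatic tracing, and Python for everything either side. It finds the brightest 3D path between clicks, so most axes need only a few. Fully automatic skeletonisation tends to fuse neighbours exactly where you're struggling.

First align the channels using beads, check the voxel sizes and batch crop single nuclei. Trace HTP-3 with cursor snapping and a tubeness filter at roughly the axis radius, starting near 0.06 to 0.1 µm. At close approaches, click just before and after the contact, check the orthogonal views and favour the smoothest continuation. Tracing the easy chromosomes first often settles the rest by elimination.

Export the paths as SWC files. In Python, smooth them, detect COSA-1 with scikit-image's blob_log, and assign each focus to the nearest path using SciPy's cKDTree, working in microns. Flag foci more than about 0.3 µm away or similarly close to two axes. Report position as fractional distance from the nearer end, unless you have a marker for orientation.

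Wild-type late pachytene nuclei should give six paths with one focus each, a useful check that you shouldn't impose on mutants. Validate on ten hand-traced nuclei and record exclusions. If many remain ambiguous, use nuclei nearest the coverslip or partially spread gonads, which separate the axes better.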